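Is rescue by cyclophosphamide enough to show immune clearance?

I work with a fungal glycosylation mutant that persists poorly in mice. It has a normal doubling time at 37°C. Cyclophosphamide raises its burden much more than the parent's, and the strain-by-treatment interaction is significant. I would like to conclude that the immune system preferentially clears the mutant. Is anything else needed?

You still need to exclude cooling. Healthy mice approach 38°C every night, where a mutant that looks normal at 37°C may barely grow. Cyclophosphamide can lower core temperature by around a degree, which could produce exactly your interaction.

Test parent, mutant and complemented strains at their usual culture temperature and at 36, 37, 38 and 39°C, both in broth and on agar. Verify the medium temperature to ±0.2°C. Across three or more independent runs, look for a fall in the mutant-to-parent growth rate ratio that complementation corrects.

Next, measure core temperatures day and night in treated and vehicle animals. Constant relative growth and viability over that range make cooling unlikely. If the mutant does worse at vehicle temperatures, warm treated mice to match the controls. Losing the rescue points to temperature, whereas keeping it points to immunity or another drug action. Verified immune cell depletion that leaves temperature unchanged is another option.

Support for the cooling explanation is limited and indirect, so check it in your model before favoring either interpretation.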